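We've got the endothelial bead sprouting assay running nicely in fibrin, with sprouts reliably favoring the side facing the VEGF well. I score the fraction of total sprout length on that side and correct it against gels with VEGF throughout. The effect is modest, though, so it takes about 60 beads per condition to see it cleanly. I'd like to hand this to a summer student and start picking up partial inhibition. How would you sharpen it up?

I'd strengthen the gradient first. Halving an effect takes four times the sample, so 50% inhibition could currently need around 240 beads per condition.

1. Fix the geometry. Use a template for the VEGF well and score beads within a set distance band, chosen from your existing images. Exclude beads near the plastic or each other.

2. Keep the slope steep. Add a VEGF-free sink opposite, refresh both daily, and minimize background VEGF. Try a third of, equal to and three times your current dose, since more can saturate the far side.

3. Score earlier. Compare days two, three and four, because bias can fade as the gradient flattens.

4. Use the angles. Multiply each sprout's base-to-tip length by the cosine of its angle to the source, sum these, and divide by the summed lengths. Expect a modest gain, which you can check on old images.

5. Spread beads over more gels. Keep vehicle and uniform VEGF controls in every run, and treat independent runs as your replicates.

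Check that your existing uniform gels score near 0.5. If so, your correction is fine. If they favor the well, binding or uptake might be leaving a real gradient, so report them separately and compare with VEGF-free gels, since subtracting could shrink your effect.

Record total length and sprout number too, so stunted growth isn't mistaken for lost steering. Before handing over, freeze one bank of early-passage cells and reserve a fibrinogen lot. A blinded half-maximal VEGFR2 inhibitor trial makes a good first job for the student and shows how many beads you really need.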